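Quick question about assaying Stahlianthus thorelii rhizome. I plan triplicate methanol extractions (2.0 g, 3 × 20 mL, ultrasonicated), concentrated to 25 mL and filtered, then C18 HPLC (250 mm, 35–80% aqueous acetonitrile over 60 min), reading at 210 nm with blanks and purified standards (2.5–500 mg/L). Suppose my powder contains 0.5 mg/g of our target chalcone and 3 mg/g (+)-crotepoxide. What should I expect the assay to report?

The amounts come first. A 2.0 g portion contains 1 mg of chalcone and 6 mg of crotepoxide, giving 40 and 240 mg/L in 25 mL. Both lie comfortably within the calibration range. Three extractions with 20 mL of methanol offer ample capacity for these quantities, and if each removes roughly 80% of what remains, recovery is about 99%.

Detector saturation is unlikely. Assuming a 10 µL injection, the column receives 0.4 and 2.4 µg. Spread over peaks of roughly 0.3 mL, these should give absorbances on the order of a tenth to a few tenths of a unit, within the usual linear range.

Interference deserves thought because many substances absorb at 210 nm. Methanol, however, elutes near the void, well ahead of both targets, and acetonitrile contributes little background, which the blanks will show. Plant constituents would not appear in those blanks. To inflate a result by 10%, one would have to elute almost exactly with the target and absorb as much as 4 mg/L of chalcone or 24 mg/L of crotepoxide. That is possible, particularly for the chalcone, but the long column and shallow gradient of 0.75% per minute favour separation, and nothing given points to such an overlap. Comparing peak spectra with the standards, or checking the chalcone at its long-wavelength band, is sufficient routine confirmation.

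Crotepoxide's epoxides and esters could react with methanol, but appreciable loss would generally need acid, base or prolonged heat. Brief sonication and gentle concentration should cost little.

The assay should therefore report close to 0.5 mg/g of chalcone and 3 mg/g of crotepoxide, perhaps a few percent low from handling losses. These correspond to readings near 40 and 240 mg/L, multiplied by 0.025 L and divided by 2.0 g, with no further dilution needed.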